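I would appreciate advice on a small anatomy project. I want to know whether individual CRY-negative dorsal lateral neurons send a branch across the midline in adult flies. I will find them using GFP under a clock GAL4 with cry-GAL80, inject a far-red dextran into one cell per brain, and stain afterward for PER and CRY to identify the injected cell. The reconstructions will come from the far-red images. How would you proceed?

Your design can answer this as it stands. I would be concerned if you were following green axons, since cry-GAL80 does not always clear CRY-positive neurons from an adult clock driver's pattern. You would then have to rule out each parent cell type by counterstaining, and verify any doubtful ending with a more restricted line. Your axon gets its label from the injection, however, and the antibodies tell you which cell received it. A neighboring GFP-positive neuron adds nothing to that trace.

1. Allow the dextran to spread to the terminals, then fix and stain.
2. Keep well-filled preparations with one injected dorsal lateral neuron that is PER-positive and CRY-negative.
3. Image both hemispheres in a stack that contains the entire arbor.
4. Mark the midline, follow the far-red process continuously from its cell body, and record whether any branch crosses.
5. Report the number of crossing neurons out of all accepted fills.

Start the injections with the flies you have, and attribute each filled projection to its injected cell.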